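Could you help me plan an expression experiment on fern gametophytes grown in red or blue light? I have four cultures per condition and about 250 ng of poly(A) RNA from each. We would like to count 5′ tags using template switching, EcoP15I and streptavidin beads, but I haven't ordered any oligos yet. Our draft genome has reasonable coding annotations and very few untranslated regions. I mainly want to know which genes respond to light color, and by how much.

The key decision is to order 5′ biotin-TEG on both oligos. Labeling just the template-switching oligo (TSO) looks sufficient, but unmodified oligo-dT can produce byproducts carrying its own sequence. The modification suppresses these, perhaps by hindering template switching at the primer's free end.

Poly(A)-end fragments will also be captured, but without the TSO handle they should not amplify exponentially. You must therefore keep that handle unique and retain the selective PCR.

1. Order the primer with 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. Order the TSO with 5′ biotin-TEG, its handle and an EcoP15I site.
2. Reverse-transcribe at least 100 ng of each sample with about 1.2 µM of each oligo, then hydrolyze the RNA.
3. Run about three PCR cycles to make double-stranded cDNA, again with biotin-TEG on both primers.
4. Cut with EcoP15I, bind to streptavidin and ligate an adaptor with a degenerate two-base 5′ overhang.
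5. Amplify from the adaptor and TSO handle for about twelve cycles. Gel-purify the band corresponding to both adaptors plus roughly 25 bases.
6. Sequence a pilot from the ligated adaptor so that the first bases vary.
7. Before filtering, measure the fraction of reads containing the reverse-transcription primer in either orientation. Evidence for suppression is limited and qualitative. To measure the benefit yourself, include an unmodified-primer library from the same RNA.
8. Sequence and map the full set. Extend your gene models over the observed tag peaks without overlapping same-strand neighbors, or many real tags will go unassigned. Let your peaks set the distances, which may reach a kilobase or two.
9. Calculate expression as 1,000,000 × a gene's tags ÷ all mapped tags, with no length correction.
10. Confirm selected responses by qRT-PCR. Trust blue-to-red ratios more than absolute levels, and remember that internal EcoP15I sites can skew nearby counts roughly threefold.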